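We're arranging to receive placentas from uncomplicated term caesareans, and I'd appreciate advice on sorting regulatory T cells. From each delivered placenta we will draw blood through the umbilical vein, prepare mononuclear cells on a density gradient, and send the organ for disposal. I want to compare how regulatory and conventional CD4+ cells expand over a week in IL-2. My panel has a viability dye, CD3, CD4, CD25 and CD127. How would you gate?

Your panel will do the job with the standard gates. The placental preparation that calls for extra thought is collagenase-digested human term decidua, the maternal uterine lining. Some Tregs there express CD127 and are lost if they lie above a CD127-low cutoff. Labs differ in what they find, so someone sorting that tissue should compare CD25-high CD26-low and CD25-high CD127-low gates in their own digest, scoring purity and recovery against FOXP3 and Helios.

Your cells, however, come out of the umbilical vein. They are cord blood cells, and no decidua enters the sort, so the placenta gives you no reason to add CD26.

Stain the mononuclear cells, exclude doublets and dead cells, and select CD3-positive CD4-positive events. Display CD25 against CD127. Collect the CD25-high CD127-low population as Tregs and the CD25-low CD127-positive population as conventional cells. Run your routine post-sort purity check, then put both fractions into IL-2 as planned.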